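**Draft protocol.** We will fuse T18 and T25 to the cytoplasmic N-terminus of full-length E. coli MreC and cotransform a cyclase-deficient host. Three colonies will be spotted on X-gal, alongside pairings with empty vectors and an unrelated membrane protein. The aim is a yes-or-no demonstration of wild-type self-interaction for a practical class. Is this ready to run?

**Comments.** Nonspecific color is the usual concern, and the two kinds of negative control address it.

The design uses a sensitive reporter under favorable conditions. Such tests can respond fully to partial activity, which causes trouble when equal responses are read as equal strength. Full-length MreC mutants can all look normal, for example, and finding their defects calls for the unanchored domain in the cytoplasm.

This class, however, will ask only whether wild type gives an interaction signal. There is no weakened variant to overlook, and native topology suits detection. Run it as drafted.

1. Cotransform the full-length pair and each control pair.
2. Spot three colonies of each on 40 µg/mL X-gal with 100 µM IPTG.
3. Incubate overnight at 30°C.
4. Score the pair as positive if it is clearly bluer than the controls.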